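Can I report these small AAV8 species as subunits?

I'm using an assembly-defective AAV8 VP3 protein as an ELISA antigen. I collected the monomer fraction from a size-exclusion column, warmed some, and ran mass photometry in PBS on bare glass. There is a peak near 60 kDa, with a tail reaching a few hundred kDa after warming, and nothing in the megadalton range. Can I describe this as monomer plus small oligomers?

Most people would start with a buffer blank and a protein calibration, and that is right here. A blank falls short when intact capsids repeatedly bind to and leave glass, adding false low-mass counts that change as heating alters adhesion. Your assembly-defective monomer fraction contains no capsids to do that.

Check that the 60 kDa peak stands clear of the blank and your instrument's detection limit. Then compare warmed and untreated protein at equal concentrations, using the same mass windows. If the tail reproduces, report monomer plus small oligomers.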